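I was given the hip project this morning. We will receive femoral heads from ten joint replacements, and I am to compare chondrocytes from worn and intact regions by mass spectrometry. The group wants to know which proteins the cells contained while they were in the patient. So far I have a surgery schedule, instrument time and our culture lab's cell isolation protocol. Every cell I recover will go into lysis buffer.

Ordinarily I would digest the fresh tissue overnight, but that gives living cells hours to react. HMOX1 can climb around a hundredfold, and I could mistake that for disease. A short digest with a translation inhibitor would not rescue me, because signaling continues and short-lived proteins decay without replacement.

Since I have no use for viability, I will fix first. Each 1.5 g of fresh fragments gets 0.1% paraformaldehyde for 2 hours at 4°C, followed by a PBS wash. That is mild enough to allow cell release and quantification of roughly 7,000 proteins, whereas our 4% stock might obstruct both. Only then will I use 0.1% pronase for an hour and 0.1% type I collagenase overnight, both at 37°C. The strained, washed cells go on to SDS lysis, S-Trap digestion and LC-MS/MS.

I should pilot this on split samples, fixed either before or after digestion. Early fixation should keep HMOX1 low and preserve BNIP3. Even then, I will only be approximating the native state, and the enzymes may still clip surface proteins.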